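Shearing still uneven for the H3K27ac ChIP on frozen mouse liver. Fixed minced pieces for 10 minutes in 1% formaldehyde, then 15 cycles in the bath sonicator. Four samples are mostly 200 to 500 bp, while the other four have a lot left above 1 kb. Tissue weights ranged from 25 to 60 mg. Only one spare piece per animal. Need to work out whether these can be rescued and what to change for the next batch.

They can probably be rescued if you still have the crosslinked chromatin. Keep the spare pieces frozen and check whether the four poor samples were the heaviest.

- If they were, overloading is the likely cause. Dilute them in shearing buffer to match the good samples, split to keep the original volume per tube, and sonicate again.
- If they shared a run or tube position, suspect the bath. Check the water level, keep it at 4 °C and repeat in matching tubes.
- If neither fits, suspect uneven mincing or fixation. Dounce any clumps, although overfixed material may stay resistant.

Try 3, 6 and 9 extra cycles (30 seconds on, 30 off) on one portion. Reverse crosslinks, treat with RNase and proteinase K, and purify before sizing, since residual crosslinks mimic poor shearing. If large fragments persist, use the spares once you have optimised on practice liver, ideally redoing all eight together.

Next time, cut 25 to 30 mg per sample, pulverise it frozen, fix for exactly 10 minutes in fresh methanol-free 1% formaldehyde, and quench with 125 mM glycine. Dounce and wash the nuclei before shearing at equal concentration and volume. Spread experimental groups across runs so that shearing differences cannot pass for biology.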